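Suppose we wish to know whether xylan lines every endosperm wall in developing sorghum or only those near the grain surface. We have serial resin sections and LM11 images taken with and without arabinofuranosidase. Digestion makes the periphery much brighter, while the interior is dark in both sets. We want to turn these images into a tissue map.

Treat adjacent sections with NaOH before classifying the interior. The reason follows from a rough model of signal above background:

Signal ≈ imaging gain × xylan present × fraction accessible.

At fixed gain, darkness means that either remaining factor is small. Arabinofuranosidase raises accessibility only where arabinose is the limiting obstacle. Where acetyl groups also block binding, accessibility can stay near zero however bright other tissues become. We therefore need a treatment that removes esters, which alkali does.

Reagents must enter the wall, so first swell it in 2 M urea for 30 minutes and wash. Start NaOH at 0.1 M for 30–60 minutes at room temperature, then neutralize by washing, block and label. Since harsh treatment damages sections, select the lowest dose at which each region stops brightening. Signal that appears, and that xylanase and competing wheat arabinoxylan each abolish, belongs on the map.

A plateau does not guarantee complete access, so intensity cannot give quantity. The precedent is qualitative and from oat, with acetylation unproven. Your paired sections will test whether sorghum behaves similarly.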